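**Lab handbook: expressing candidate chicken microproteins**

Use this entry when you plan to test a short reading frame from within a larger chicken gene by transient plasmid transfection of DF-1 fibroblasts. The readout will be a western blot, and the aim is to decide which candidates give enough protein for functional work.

1. **Retrieve the transcript sequence from its 5′ end through the small ORF.** The ORF and Kozak context alone may be insufficient. Human SEP53BP1 cloned that way yields ample mRNA without detectable protein in HEK293T cells, and its native leader restores expression.

2. **Keep the whole leader and change its AUGs to GCG.** This is the best-yielding plasmid design for SEP53BP1, where truncation costs protein and unrelated filler does nothing. It is our starting design, though its value for avian genes and cells is unconfirmed.

3. **Build a bare-ORF partner with the same 3′ end.** Downstream additions can alter yield and confuse the comparison.

4. **Transfect both, plus empty vector, into DF-1 cells and measure protein and mRNA.** This checks the design where you will use it. Cell-free extracts can rank leaders in the opposite order.

5. **Mutate the small ORF's start codon.** A real product will disappear.

6. **Advance candidates with a strong, verified band from either plasmid.** Keep any undetected candidate on the list until its AUG-free leader version has been tested.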